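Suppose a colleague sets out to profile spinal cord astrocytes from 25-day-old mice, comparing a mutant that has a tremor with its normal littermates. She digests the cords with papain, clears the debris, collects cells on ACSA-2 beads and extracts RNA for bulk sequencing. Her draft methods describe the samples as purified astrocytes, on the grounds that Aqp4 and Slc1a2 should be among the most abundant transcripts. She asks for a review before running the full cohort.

Abundant astrocyte transcripts identify only the dominant cell type. In juvenile mouse forebrain, ACSA-2 eluates can be around a third positive for O4, an oligodendroglial marker, though data are sparse. Spinal cord may share the problem, and uneven contamination would mimic a genotype effect.

She should stain pilot eluates of both genotypes for O4 on live, nucleated single cells. An anti-O4 bead step before selection removes most of the signal in forebrain, without guaranteeing freedom from myelin transcripts. If positive cells are frequent or differ by genotype, she should add that step and verify it in cord.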